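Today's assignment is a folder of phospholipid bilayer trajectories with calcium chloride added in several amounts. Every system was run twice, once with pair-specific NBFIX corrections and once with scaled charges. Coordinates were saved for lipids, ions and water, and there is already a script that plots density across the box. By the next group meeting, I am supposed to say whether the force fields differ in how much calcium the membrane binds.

Above all, I need to count the ions that actually touch lipid. The existing script only reports depth, and water penetrates the headgroups. NBFIX can leave calcium hydrated right where the other model has it coordinated, giving similar curves for very different binding.

For each frame, I'll tally calcium within 0.325 nm of any phosphate or ester carbonyl oxygen, using periodic distances and taking each ion once. That cutoff should match the first radial distribution minimum in both models. The mean tally, divided by the total number of lipids, goes on the vertical axis. The horizontal axis is bulk concentration, which is 55.5 M times the ions per water far from the membrane.

I must also look up the compositions. With phosphatidylcholine alone, I expect far fewer contacts under NBFIX. Any phosphatidylserine means adding its carboxylate oxygens and dropping that expectation, because the evidence there is mixed and my own curves will have to decide.

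Before trusting the averages, I'll make sure ions keep binding and leaving. The profiles can be a supporting slide.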